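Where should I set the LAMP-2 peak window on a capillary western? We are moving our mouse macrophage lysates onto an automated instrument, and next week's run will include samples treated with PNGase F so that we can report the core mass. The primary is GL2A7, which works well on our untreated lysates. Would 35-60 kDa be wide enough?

Best answer: That window is reasonable, but expect it to be empty. GL2A7 can lose its western signal after PNGase F, and capillary detection depends on the same binding. To measure the core, use a primary validated on deglycosylated mouse LAMP-2, starting with a cytoplasmic tail antibody that matches your isoform. Not every lab sees this loss, so check on your instrument by running mock and digested lysate with both primaries. If both detect the mock but only the tail antibody gives a shifted peak, use that one for sizing.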